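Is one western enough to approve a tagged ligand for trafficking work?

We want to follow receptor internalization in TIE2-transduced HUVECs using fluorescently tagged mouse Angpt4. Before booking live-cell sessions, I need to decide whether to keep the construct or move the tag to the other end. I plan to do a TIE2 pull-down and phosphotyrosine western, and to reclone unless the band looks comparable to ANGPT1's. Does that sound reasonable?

That rule could have you recloning a good construct. Mouse Angpt4 gives a relatively weak western in these cells even when it is activating TIE2 at junctions, so a faint lane would not convict the tag.

Set up confluent wells with no ligand, ANGPT1, your fusion and, if available, Angpt4 without the fluorescent tag. Use 500 ng/ml for one hour. Stain for phospho-Tyr992 TIE2 and total TIE2 in channels that don't overlap with your tag. On the confocal, select cells randomly and outline a few hundred junctions per condition over several experiments. The number you want is phosphorylated divided by total TIE2, compared with the no-ligand wells.

Stick to the one-hour point for validation. The pattern isn't guaranteed at the earlier times you may want to film, so check those separately. If the fusion is negative by both western and staining while ANGPT1 works, try lumen enlargement in fibrin-embedded HUVEC spheroids, without aprotinin, before redesigning it. If it raises the junctional ratio, keep the construct and book your pilot sessions.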